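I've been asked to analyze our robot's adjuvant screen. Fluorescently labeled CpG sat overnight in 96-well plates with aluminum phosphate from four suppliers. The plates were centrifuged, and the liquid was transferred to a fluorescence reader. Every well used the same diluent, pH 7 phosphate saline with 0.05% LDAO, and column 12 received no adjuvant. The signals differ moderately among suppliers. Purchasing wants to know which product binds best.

My script would normally scale everything to column 12, but no well on this plate lacks LDAO. That much detergent can make unbound CpG drop out, probably by precipitation, even when neutral, physiological saline looks transparent. Switching to fluorescence doesn't help, because the material is gone before the reader sees it. Column 12 could be depleted as well.

All four products should be negatively charged, so I'll treat moderate uptake as suspected incompatibility and hold the ranking.

My next plate needs replicate adjuvant-free wells with and without LDAO, given the same overnight hold, spin and transfer. Detergent might alter the dye's brightness, so I'll convert signals using fresh, unspun standards in each diluent. Recovery is the concentration with LDAO over the concentration without it. I need that direct test because the evidence is thin, other groups' findings are mixed, and labeled CpG may behave differently.

If recovery is low, I'll reduce LDAO until the two agree within replicate scatter. Only then will I rescreen, compute 1 − (well/control), and compare the ranking with each product's zeta potential.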